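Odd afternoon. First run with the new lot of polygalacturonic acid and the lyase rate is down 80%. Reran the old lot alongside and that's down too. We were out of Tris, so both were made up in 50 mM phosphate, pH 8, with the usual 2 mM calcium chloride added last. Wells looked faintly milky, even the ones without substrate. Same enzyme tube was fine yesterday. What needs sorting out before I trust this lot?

The buffer needs sorting out first. Calcium at 2 mM in 50 mM phosphate, pH 8, precipitates as calcium phosphate, which explains the milkiness without substrate and deprives the lyase of the calcium it needs. Both lots dropped, so nothing yet counts against the new one.

1. Remake both substrates in 50 mM Tris, pH 8. If you can't borrow any, HEPES or EPPS will do for comparing lots, though the absolute rate may shift. Avoid citrate and carbonate, and don't add extra calcium to the phosphate, as you'll only get more precipitate.

2. Add the calcium slowly with mixing, and check that wells without enzyme stay clear and give a flat baseline. Haze only with substrate would point to calcium pectate, in which case try 1 mM.

3. Run both lots in triplicate with one fresh enzyme dilution, also free of phosphate. If the old lot recovers and the new one agrees within your usual scatter, go ahead and use it.

If only the new lot stays low, check its final pH, that it dissolved fully, and whether it is the free acid or sodium salt. If both stay low in Tris, try a fresh enzyme aliquot.

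Discard today's rates, and keep some of the old powder as a reference for future lots.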